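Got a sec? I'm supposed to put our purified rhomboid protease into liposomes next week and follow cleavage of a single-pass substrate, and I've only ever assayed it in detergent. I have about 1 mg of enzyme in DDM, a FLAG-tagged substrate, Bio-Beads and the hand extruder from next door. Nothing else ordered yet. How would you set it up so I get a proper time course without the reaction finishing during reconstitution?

I'd use a pH switch: reconstitute enzyme and substrate together at about pH 4, where rhomboid is essentially inactive, then neutralise to start. This works for E. coli GlpG, but first check in DDM that yours stops and recovers.

- Order E. coli polar lipid or POPC/POPG (3:1), 100 or 200 nm filters, anti-FLAG antibody and the inhibitor 3,4-dichloroisocoumarin.
- Extrude lipid at 10 mg/ml in 50 mM sodium acetate, 150 mM NaCl, pH 4, and destabilise with DDM.
- Acidify both proteins separately before adding them. Per milligram of lipid, try 1 to 5 µg enzyme and a tenfold molar excess of substrate.
- Add washed Bio-Beads in three batches, totalling about 30 mg per mg of detergent, with the last overnight at 4 °C. Ultracentrifuge and resuspend in weak acetate buffer.
- Start with excess HEPES pH 7.5 at 37 °C, checking the final pH on a mock mixture. Quench aliquots in TCA at 0, 5, 15, 30, 60 and 120 minutes, then blot.

The zero point tells you whether cleavage leaked through during reconstitution. Include a no-enzyme control and an inhibited or catalytic mutant sample. If there's a lag, add nigericin with some KCl to equilibrate the internal pH.

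If your enzyme dislikes acid, reconstitute the proteins separately and fuse the vesicles by freeze-thaw, though mixing will be less complete.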